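When does an inhibitor answer a different question from the one I asked? I've been reading about bafilomycin, used to halt digestion in lysosomes. Its target pump serves the Golgi too, and long treatment probably traps some cargo there, hiding how much normally reaches lysosomes.

Then there is catalase, added to honey to learn how much of its antibacterial power comes from peroxide. Somehow it also shields bacteria partly from methylglyoxal, another ingredient, which exaggerates peroxide's share. Both reagents change a second contributor to the result.

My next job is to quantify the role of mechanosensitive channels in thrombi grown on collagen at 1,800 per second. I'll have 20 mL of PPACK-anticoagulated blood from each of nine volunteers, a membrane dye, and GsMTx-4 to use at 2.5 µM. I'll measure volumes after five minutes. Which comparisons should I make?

I too will be inferring a share from an inhibitor, so anything else it inhibits will end up in that share. For GsMTx-4, that means P2X1, whose calcium responses drop about 40% at my dose. This ATP-gated channel stays active in whole blood and promotes growth, so my error would go the honey way, overstating mechanosensing.

Fortunately, I can remove my second contributor outright with 1 µM NF449. After confirming that it abolishes responses to α,β-methylene ATP, I'll divide each donation among vehicle, GsMTx-4, NF449 and both. The comparison that counts is both against NF449 alone. I'll express that loss relative to NF449 volume and to vehicle volume, naming each denominator.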